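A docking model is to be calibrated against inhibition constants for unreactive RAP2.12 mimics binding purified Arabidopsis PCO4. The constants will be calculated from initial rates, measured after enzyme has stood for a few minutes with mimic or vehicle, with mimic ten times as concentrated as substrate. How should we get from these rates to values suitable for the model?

Let F be the fresh enzyme's rate, H the rate after holding with vehicle, and P the rate after holding with mimic. The measured ratio is

P/H = (P/F) × (F/H).

Competitive inhibition requires a ratio below one, yet these mimics give severalfold increases. Activation could raise the first factor, while activity loss raises the second. Measure fresh enzyme, with and without mimic, to help separate them.

Simultaneous addition gives little or no enhancement, so also run both orders side by side against their own vehicles. Fix any holding loss, then fit constants only for mimics that actually inhibit.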